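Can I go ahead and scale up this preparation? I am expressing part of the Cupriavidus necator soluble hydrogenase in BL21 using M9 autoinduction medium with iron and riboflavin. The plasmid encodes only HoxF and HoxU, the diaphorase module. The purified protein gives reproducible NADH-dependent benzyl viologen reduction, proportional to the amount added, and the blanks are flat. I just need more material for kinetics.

Your signal arises when the flavin in HoxF accepts electrons from NADH and the module passes them to the dye. The cofactors in this module are FMN and iron-sulfur clusters, which your medium already supports.

Medium choice would need more attention if you were producing the complete hydrogenase and measuring hydrogen oxidation. That reaction requires the nickel site in HoxH, and BL21 is poor at importing nickel. The best supplement is inconsistent across labs, so anyone making the whole enzyme should verify it by testing from 1 through at least 100 µM.

Your construct contains only HoxF and HoxU, so there is no nickel site to fill and no reason to optimize that metal. Go ahead with your present medium. Keep the temperature, aeration and harvest stage as close as possible to those of the small cultures, and purify as before. Then confirm that both subunits are present and compare the blank-corrected initial rate per mg with your earlier value. If they agree, start your kinetics.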